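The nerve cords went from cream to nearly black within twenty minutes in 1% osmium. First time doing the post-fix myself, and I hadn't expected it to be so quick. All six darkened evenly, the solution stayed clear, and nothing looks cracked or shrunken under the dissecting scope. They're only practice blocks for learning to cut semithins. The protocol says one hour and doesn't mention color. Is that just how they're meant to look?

Yes, that's how they should look. Osmium is reduced as it reacts with unsaturated lipids, and nerve cords are thin and rich in membranes, so they blacken quickly. Even color and a clear solution are both good signs.

Give them the full hour, since the surface darkens before the center is fixed. Then rinse well in the hood, collecting the rinses as osmium waste, and dehydrate as written.

The black will hide most landmarks, so note which end is anterior as you lay each cord in its mold. When you come to cut, 0.5 to 1 µm sections stained with toluidine blue are a good starting point.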